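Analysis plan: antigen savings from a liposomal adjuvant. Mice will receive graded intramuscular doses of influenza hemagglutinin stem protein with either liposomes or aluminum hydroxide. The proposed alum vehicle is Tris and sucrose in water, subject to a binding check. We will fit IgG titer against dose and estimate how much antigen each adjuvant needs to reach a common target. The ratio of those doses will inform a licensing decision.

Most analysts would confirm nearly complete adsorption and then divide the two fitted doses. That risks exaggerating the savings. In mice, alum-adsorbed stem protein gives lower titers and poorer protection in salt-free Tris–sucrose than with 140 mM NaCl, although pH is identical and binding exceeds 90% in both. A depressed alum curve inflates the dose that alum appears to need.

We will therefore add an alum series containing 140 mM NaCl after mixing and establish its potency from the sera. The licensing figure will be that series' fitted dose divided by the liposomal one.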